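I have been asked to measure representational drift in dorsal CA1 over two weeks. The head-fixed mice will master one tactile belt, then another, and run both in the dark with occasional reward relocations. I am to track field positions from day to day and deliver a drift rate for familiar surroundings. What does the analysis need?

These data come from belts learned in succession, and that history can matter. In some hands, CA1 fields follow the reward more on the second belt, even after equal training. I could mistake that movement for faster drift.

Since not every lab sees a strong shift, I will check ours by matching laps per belt, moving the reward and comparing each mouse's fractions of staying, intermediate and following fields. I will log belt order and fit separate drift rates for first and second belts, using sessions that share a reward position.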